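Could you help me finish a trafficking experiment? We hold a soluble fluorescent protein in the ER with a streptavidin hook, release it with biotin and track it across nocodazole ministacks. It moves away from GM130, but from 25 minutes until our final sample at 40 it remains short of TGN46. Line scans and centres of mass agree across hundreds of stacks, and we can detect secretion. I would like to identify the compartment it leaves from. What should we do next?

Your protein may already be concentrating in the trans-Golgi network (TGN). Light microscopy blurs neighbouring pools, and the centre of mass is the sum of each pool's fraction times its position. If 35% has just reached the cis side at 0 and 65% is in the TGN at 1, you read 0.65. Line scans suffer similarly, so their agreement offers little reassurance, however many stacks you measure. Here is my plan.

1. Keep sampling to at least 60 minutes. Continued delivery from the ER is the probable, though unproven, reason for such plateaus. Add cycloheximide, allow the existing pool to drain, and finish while Golgi fluorescence can still be measured.

2. Include a trans-Golgi reference such as galactosyltransferase. Look for cargo reaching it and later overtaking it, and examine individual profiles for broadening that suggests several pools.

3. Resolve the plateau itself by immunogold electron microscopy. Use GM130 to orient more than 15 stacks, and report the share of gold in every cisterna and the TGN. Recognise the TGN by its tubules and vesicles beyond the last cisterna, since one marker may miss parts of it. You are looking for distinct cis and TGN peaks.

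4. Insert a furin site where cutting will visibly change the protein's size, then immunoblot lysate and medium through the chase. Furin resides mainly in the TGN, so a mostly intact cellular pool and a fully cleaved secreted pool support passage. Intact material outside could reflect bypass, inefficient cutting or lysed cells. Cleavage alone cannot settle the matter, because later compartments also contain furin.

Claim TGN transit when late images, gold counts and processing agree. This advice rests largely on HeLa cells and findings differ among laboratories, so treat it as something to test in your line. Pinpointing the budding site would additionally require correlative light and electron microscopy.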